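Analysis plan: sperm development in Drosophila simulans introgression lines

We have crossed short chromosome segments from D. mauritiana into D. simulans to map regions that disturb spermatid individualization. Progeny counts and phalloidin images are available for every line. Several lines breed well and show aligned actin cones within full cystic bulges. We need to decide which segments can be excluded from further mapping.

The lines proposed for exclusion have passed only tests that partly defective testes can pass. Successful cysts supply sperm, while cones in neighboring cysts may travel without enclosing spermatids. Failure in about half the cysts can be hidden this way. The evidence is limited and comes from D. melanogaster, so we will check our lines directly.

Before excluding a segment, we will examine testis cross-sections by transmission electron microscopy, using several males aged two to four days and matched parental D. simulans. We will select central cysts with differentiated mitochondrial derivatives, including a dark major derivative. Parental sections will show how often these criteria admit immature cysts, which normally share cytoplasm.

Each cyst will be counted once and receive two scores. Enclosure passes if every spermatid has its own membrane around one axoneme and its derivatives. Clearance passes if no large cytoplasmic remnants persist.

We will calculate both defective fractions per male and exclude a segment only if both match parental values within a margin fixed before imaging. Unsectioned lines will remain candidates.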